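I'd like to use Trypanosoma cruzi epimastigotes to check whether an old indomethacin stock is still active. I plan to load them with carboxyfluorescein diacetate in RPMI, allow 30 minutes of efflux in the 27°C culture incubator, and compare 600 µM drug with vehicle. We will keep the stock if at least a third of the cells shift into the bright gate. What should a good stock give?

Your pass mark treats the size of a response as a property of the drug alone. But a blocker can only reveal as much activity as there is to block, and cells that are comfortable enough to divide aren't necessarily running that activity quickly. A narrow assay makes a sound reagent look weak.

For you, the limit is how far the vehicle cells fade. At 27°C, expect even good indomethacin to shift only about a fifth of the population, so you would probably throw away a usable stock. At 37°C, expect roughly half. The likely explanation is that warmer controls expel dye sooner, though altered loading may contribute, and the sizes may vary with strain.

Make the decision at 37°C, and keep the growth temperature as a parallel arm. Load with 5 µM dye for 30 minutes and chase for 30 in prewarmed medium, with 600 µM indomethacin in both. Don't compensate with more drug, because 900 µM is toxic over a day. Gate against vehicle at each temperature, check viability in the warm tubes, and run freshly dissolved drug alongside.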